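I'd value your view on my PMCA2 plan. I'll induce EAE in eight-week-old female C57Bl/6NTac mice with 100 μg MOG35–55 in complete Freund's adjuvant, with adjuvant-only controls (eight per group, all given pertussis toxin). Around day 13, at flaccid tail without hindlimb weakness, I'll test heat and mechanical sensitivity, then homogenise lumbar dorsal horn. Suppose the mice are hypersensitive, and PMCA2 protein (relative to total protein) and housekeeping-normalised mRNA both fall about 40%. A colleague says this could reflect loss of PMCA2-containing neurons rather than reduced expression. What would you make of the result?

A homogenate cannot separate expression per cell from cell number, so the colleague's explanation is possible in principle. To account for the result, however, roughly 40% of the PMCA2-bearing neurons in the dorsal horn would have to die and have their protein cleared. Mice with only a flaccid tail around day 13 are typically one to three days into clinical disease. Lesions at that stage are mainly meningeal and in white matter, and substantial neuronal loss is more a feature of later disease. Even a generous 5 to 10% loss of typical PMCA2-containing neurons would leave a fall of about 33 to 37% in the survivors. Transcripts can decline within hours and protein over days, so altered expression and turnover fit the available time much better.

Inflammatory cells could also dilute the neuronal signal by adding protein and housekeeping RNA. Producing a 40% fall by dilution alone would require each denominator to rise by about two thirds. Early infiltration and glial activation might plausibly add several percent to dorsal horn protein, and oedema adds mostly water. An individual housekeeping transcript could shift more, but that would not explain the matching fall against total protein.

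The result is best read as reduced PMCA2 expression in the lumbar dorsal horn at EAE onset, with neuronal loss unlikely to contribute more than a small part. The adjuvant and pertussis toxin controls tie the change to the MOG-induced disease. NeuN-positive cell counts in sections, or a neuronal marker measured in the same homogenates, would answer the colleague directly and should be largely unchanged. The plan is sound as it stands, and it would show that reduced PMCA2 accompanies hypersensitivity, although showing that it causes the hypersensitivity would require restoring or manipulating PMCA2.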